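Can a computer find something that isn't there? Food scientists estimate the crystal forms in cocoa butter by splitting a magnetic resonance signal into standard shapes. With just one shape per form, the fit can report crystals that are absent, probably because the real ones leave signal that their assigned shape cannot describe.

Biochemists face something similar when timing two molecules competing for the protein KRas. Some of the protein probably becomes ready to bind only slowly. Leave that delay out of the equations, and the competitor should appear to bind faster than it does. Both models have leftover signal, and only the wrong place to put it.

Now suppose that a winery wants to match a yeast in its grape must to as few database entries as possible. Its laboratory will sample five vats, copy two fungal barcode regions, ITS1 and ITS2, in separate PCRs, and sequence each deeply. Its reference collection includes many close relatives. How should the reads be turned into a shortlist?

Software that combines barcodes may assume that an organism contributes equally to each one it yields. Uneven copying then creates leftover signal, and additional database entries can soak it up, much like the phantom crystals or the competitor. With bacterial 16S barcodes, this effect and sequencing errors leave a sizeable minority of species less well resolved than by their better single region. For yeast it is a suspicion, but the winery could get a padded shortlist.

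A model that fits read counts can add candidates when given a second region, so test whether it does. Analyse ITS1 alone, ITS2 alone and both together, with identical settings. For each run, collect all entries for the target species, splitting abundance equally among indistinguishable ones, and convert to proportions p. Compare the effective number of candidates, exp(−Σ p ln p). Report all three, and check the shortest list by sequencing a cultured isolate.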